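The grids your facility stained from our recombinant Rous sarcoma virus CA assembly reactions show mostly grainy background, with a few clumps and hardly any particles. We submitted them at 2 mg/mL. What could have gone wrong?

Most likely the CA was largely unassembled when it reached the grid, since free protein gives a grainy carpet. The other main possibilities are that the buffer spoiled the stain or that particles fell apart during washing. Did the reactions turn cloudy, and were they in phosphate?

If they stayed clear, suspect assembly first. RSV CA can assemble at 2 mg/mL, but it needs a strong trigger, and NaCl at neutral pH is much less dependable than it is for HIV-1. Pre-spin the stock and mix it at about 10 mg/mL with an equal volume of 1 M sodium phosphate, pH 8. Keep it at room temperature, because the phosphate crystallises in the cold, and sample after an hour and overnight. Check the construct too, as a tag or leftover residues before the N-terminal proline can disrupt mature assembly.

If you already use phosphate, staining becomes my first suspect, because uranyl salts precipitate with it into grains and clumps. Ask for freshly glow-discharged grids, a minute of adsorption and two or three very quick water washes before staining. Washing or diluting into low salt can itself dismantle particles, so also request an unwashed grid in 2% neutral phosphotungstate, which tolerates phosphate. Make any dilution in assembly buffer immediately before application.

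The quickest way to distinguish these is to spin 30 µL at about 20,000 g for 20 minutes and run equivalent amounts of supernatant and pellet on a gel. Small RSV particles can stay suspended, so check the supernatant by DLS or spin it at 100,000 g. If nothing large turns up, work on assembly. A substantial pellet means either particles or aggregate, which you can distinguish by staining some after gentle resuspension.

With your next submission, include the full buffer recipe, a buffer blank and untriggered protein, so the graininess can be traced. If pelletable material still stains badly, cryo-EM avoids the stain altogether, although high salt reduces contrast.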